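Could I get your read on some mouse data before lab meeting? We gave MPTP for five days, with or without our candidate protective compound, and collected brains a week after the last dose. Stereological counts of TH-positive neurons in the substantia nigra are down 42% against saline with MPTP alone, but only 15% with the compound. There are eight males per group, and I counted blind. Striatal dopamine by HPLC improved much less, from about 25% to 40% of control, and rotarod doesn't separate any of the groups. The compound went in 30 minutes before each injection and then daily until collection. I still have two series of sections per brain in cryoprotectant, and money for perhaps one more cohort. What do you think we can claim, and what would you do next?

You can claim that the compound reduces MPTP-induced loss of TH-positive nigral neurons at one week in males, provided the direct comparison between the two MPTP groups holds statistically. Blind stereology with eight per group is solid, but I wouldn't call it neuroprotection yet.

My main concern is that dosing 30 minutes beforehand may have reduced the insult. Anything that inhibits MAO-B conversion of MPTP to MPP+, or its uptake through the dopamine transporter, could give this result. Also, MPTP can suppress TH in living neurons, so some of the difference may reflect expression rather than survival.

The modest dopamine rescue suggests that cell bodies are spared more than terminals, which is common, though check that 40% really differs from 25%. Rotarod often misses deficits in this model, and since MPTP alone caused none, it says nothing about functional benefit.

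I'd use one remaining series for TH with a Nissl counterstain, counting both TH-positive and total neurons. If totals fall with MPTP and are preserved by the compound, that supports survival, whereas a rise in TH-negative neurons with stable totals means lost expression. If the other series includes striatum, use it for TH and dopamine transporter fiber density. Pull DOPAC and HVA from your HPLC runs too, if recorded, to assess turnover.

Spend the cohort on saline, MPTP plus vehicle, your original regimen, and compound started 24 hours after the last injection, once MPP+ has largely cleared. Use 10 to 12 per group and collect at 21 days, when the lesion has stabilized, swapping rotarod for the pole test or challenging beam. Reserve another four or five mice per condition for striatal MPP+ 90 minutes after MPTP, with and without pretreatment. If money runs short, keep that measurement above all.

Unchanged MPP+ with lasting preservation of total neurons would justify calling it neuroprotection, and a benefit from delayed dosing would make the case much stronger.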